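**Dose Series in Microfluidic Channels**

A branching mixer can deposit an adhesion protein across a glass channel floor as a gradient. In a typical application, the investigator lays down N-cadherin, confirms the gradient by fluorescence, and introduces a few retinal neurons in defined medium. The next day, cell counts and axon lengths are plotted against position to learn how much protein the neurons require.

Such plots can be flat despite an active protein. Even without serum, sparse cells attach and extend axons on glass within a day, apparently using material they shed. This varies among laboratories, so test an uncoated channel.

To measure density dependence, use floors bearing gold nanodots at known spacings, and passivate the remaining glass with polyethylene glycol (PEG). Tether the ectodomain by a membrane-proximal His tag so that it faces outward. Hexagonal spacing d, in nanometers, gives 1.155 × 10⁶/d² molecules/µm² at one per dot. Confirm that PEG-only floors remain cell-free.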